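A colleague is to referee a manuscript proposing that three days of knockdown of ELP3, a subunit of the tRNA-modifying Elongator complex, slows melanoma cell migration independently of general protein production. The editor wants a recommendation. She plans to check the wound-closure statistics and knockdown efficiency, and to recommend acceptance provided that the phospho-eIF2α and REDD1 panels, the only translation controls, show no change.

Unchanged panels arise when stress signaling to eIF2α stays level and REDD1 production balances its destruction. Neither requires a normal rate of translation. Both panels look ordinary in U2OS cells after three days of glutaminyl-tRNA synthetase depletion, although synthesis is down by some 70%. Elongator is not a synthetase, so the parallel is only suggestive, but the manuscript's central claim rests on these same markers.

Her request will be the same whichever mechanism keeps the bands steady. The authors should measure acid-precipitable [³⁵S]methionine/cysteine after a two-hour pulse in complete, serum-containing medium, at the time of the migration assay. They should normalize to cell number, subtract a background from cells pretreated for 30 minutes with 100 µM cycloheximide, and compare with non-targeting siRNA.

Should synthesis be reduced, they need to test whether comparable inhibition lasting three days also slows migration. Titrated cycloheximide, refreshed daily and cross-checked with lactimidomycin, would be an acceptable approach.

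She should recommend revision and make the synthesis measurement a condition of acceptance.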